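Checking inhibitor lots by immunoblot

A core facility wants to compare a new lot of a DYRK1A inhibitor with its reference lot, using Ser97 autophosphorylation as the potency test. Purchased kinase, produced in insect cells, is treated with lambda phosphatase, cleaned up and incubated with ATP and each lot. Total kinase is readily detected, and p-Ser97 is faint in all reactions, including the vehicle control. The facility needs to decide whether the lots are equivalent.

Likely cause: Ser97 phosphorylation is a one-time folding event that mature DYRK1A essentially cannot repeat. With no response in the vehicle control, the blot says nothing about either lot.

Remedy: Replace the purchased enzyme with Y319E or Y319D DYRK1A expressed in E. coli at 6 °C. Induce a cold-shock construct with 1 mM IPTG for 24 hours, affinity-purify it cold, and use it on the resin without phosphatase. Cold leaves Ser97 largely unmodified, and the substitution mimics the activation-loop phosphorylation thought to permit the reaction.

If the signal still does not rise: Verify the construct. Cold-expressed wild type can shift on the gel after ATP without acquiring p-Ser97, so a shift is no proof of success. If the protein aggregates, check that Tyr321 was not mutated by mistake.

Verification: Require a clear increase over a no-ATP control after two hours at 37 °C with 100 µM ATP. Then titrate both lots side by side, adding them before ATP, and compare IC50 values from background-subtracted signals scaled to vehicle. These values describe the mutant, so confirm any claim about wild type by adding inhibitor before cell-free translation.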